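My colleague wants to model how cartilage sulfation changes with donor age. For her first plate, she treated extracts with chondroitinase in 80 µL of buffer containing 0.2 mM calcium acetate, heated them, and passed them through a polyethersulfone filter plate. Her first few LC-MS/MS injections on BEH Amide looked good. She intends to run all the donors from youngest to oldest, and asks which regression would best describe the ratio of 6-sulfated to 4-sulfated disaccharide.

The preparation needs EDTA before any regression can be trusted. Heating stops the enzyme, but dissolved calcium passes through the filter, and such digests reportedly cause BEH Amide separation to fade quickly. Her isomers could increasingly overlap, making column decline look like an age effect.

Once digestion is complete, she should add 4.2 µL of 50 mM EDTA to each 80 µL, giving 2.5 mM, and confirm that this exceeds calcium plus magnesium, including the extract's contribution. Calibrators and blanks get the same addition. She can then heat at 95 °C for 10 minutes, centrifuge, filter and dilute with one volume of acetonitrile. The filter should be 30 kDa regenerated cellulose, since polyethersulfone can leach PEG-like material.

The protective effect rests on one laboratory's experience, and calcium's role is unproven. She should therefore validate cartilage extracts and follow isomer resolution in a recurring pooled control. With the first plate remade, donor order randomized and resolution steady, she can regress the log ratio on age and inspect the residuals for curvature.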